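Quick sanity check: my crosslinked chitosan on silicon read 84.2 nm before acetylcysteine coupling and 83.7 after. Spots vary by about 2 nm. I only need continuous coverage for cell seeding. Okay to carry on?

Yes, carry on. The 0.5 nm difference is well within your 2 nm spot variation, so there is no sign of meaningful film loss, and consistent readings near 84 nm are what you would expect from a continuous coating. Acetylcysteine is small, so coupling need not add measurable thickness.

Just rinse out the coupling reagents thoroughly, sterilize as usual, and equilibrate in medium before seeding.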